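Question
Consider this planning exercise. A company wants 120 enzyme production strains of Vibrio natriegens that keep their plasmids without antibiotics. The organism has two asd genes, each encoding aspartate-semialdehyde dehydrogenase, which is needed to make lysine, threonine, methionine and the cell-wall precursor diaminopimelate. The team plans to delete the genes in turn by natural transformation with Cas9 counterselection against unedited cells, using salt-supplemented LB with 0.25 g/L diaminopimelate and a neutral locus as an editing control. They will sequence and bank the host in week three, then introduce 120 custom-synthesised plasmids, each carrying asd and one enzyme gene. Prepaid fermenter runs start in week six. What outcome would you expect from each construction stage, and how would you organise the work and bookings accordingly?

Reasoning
The first deletion should be straightforward if either asd gene can cover for the other, and the neutral edit should work too. The second deletion is different, because the cell must then obtain every product of the pathway from the medium.

Lysine, threonine and methionine are unlikely obstacles, since LB supplies them as amino acids and peptides. Diaminopimelate is supplied generously, but it must reach the cytoplasm fast enough to support wall synthesis in an exceptionally fast grower. I know that supplementation rescues asd mutants of E. coli and some other vibrios, but nothing stated establishes adequate uptake in this organism. The single mutant won't test that, and neither will the neutral locus.

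If rescue fails, Cas9 will kill the unedited cells while the edited ones lyse. You would see empty plates or escapers retaining asd, beside a successful editing control. New guides would not help, and there would be no host to bank in week three. I regard that as a serious risk, though not a certainty.

Does the product actually need a plasmid-free double mutant? It doesn't, because every final strain carries asd on a plasmid. You can supply the gene before removing the last chromosomal copy. Doing that separately for 120 strains would be laborious, but one host carrying a counterselectable asd helper plasmid would serve them all. Each production plasmid would then replace the helper. I would expect the complemented deletion to work, and most exchanges to follow, apart from some burdensome enzymes. Retention should be good, since cells losing their only asd cannot keep building walls.

I would therefore build the helper during the first deletion, with no homology to the deletion flanks and no Cas9 target, and attempt the second deletion with and without it side by side. Bank the plasmid-free host only if it grows well with diaminopimelate and fails without it, and otherwise bank the complemented one. Hold the bulk synthesis order and fermenter prepayment until one pilot production strain has both deletions confirmed and keeps its plasmid without antibiotics. Until then, treat week six as a movable reservation.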